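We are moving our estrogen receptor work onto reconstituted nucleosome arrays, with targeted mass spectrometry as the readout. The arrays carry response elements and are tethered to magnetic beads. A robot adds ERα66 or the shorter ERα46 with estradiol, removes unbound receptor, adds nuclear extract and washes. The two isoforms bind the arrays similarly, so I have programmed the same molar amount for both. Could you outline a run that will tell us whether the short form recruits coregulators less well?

A quick run at one shared dose could label ERα46 a poor recruiter when it is merely overloaded, or do the same to ERα66. On immobilized templates, raising the receptor input can reduce the coactivator recovered. This can happen with response elements still free and after unbound receptor has been removed. Similar binding to your arrays also leaves room for recruitment optima several-fold apart.

Use the robot's first run to locate those optima.

1. Lock the array amount, extract batch, estradiol concentration, volume, incubation and wash program.
2. Select a reference coactivator established for both forms, such as a p160 family member outside your candidate panel.
3. Dispense a twofold series of each receptor, for example 0.06 to 4 µg, plus receptor-free wells. Take every well through extract incubation and all washes.
4. Measure peptides from the reference, a second known coactivator and a region shared by both receptors. Track bead recovery with a protein that binds the arrays independently of receptor.
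5. Plot reference signal minus background against input. Assign each isoform the lowest dose near the top of its own curve, widening the range if the top lies at an edge. Check that the second coactivator is also well recovered there.
6. Perform three independent captures at the assigned doses and analyze them in one instrument batch. Give absolute recovery alongside (coregulator signal − receptor-free signal) / receptor remaining after the last wash.
7. Retest differences one dose up and one down, then in cells by chromatin immunoprecipitation. The normalized values can shift with dose and are not affinities.

If you need equal occupancy, match it where neither curve has turned downward. Support for the downturn is limited, and its size on chromatin is uncertain, so repeat the series whenever the array, receptor or extract changes.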